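How far would you trust a mouse to speak for a rat? In animals whose livers depend on a protective drug, weight loss tells you when to restore it to mice. Many rats die under that rule, probably because they deteriorate faster and their weight tracks the injury poorly.

Rats are no better as spokesmen. They may exhale almost none of a carbon-labelled compound that mice partly breathe away, so skipping breath collection understates absorption in mice. Nobody knows why. In each case, one species' rates get mistaken for everyone's. That brings me to your project.

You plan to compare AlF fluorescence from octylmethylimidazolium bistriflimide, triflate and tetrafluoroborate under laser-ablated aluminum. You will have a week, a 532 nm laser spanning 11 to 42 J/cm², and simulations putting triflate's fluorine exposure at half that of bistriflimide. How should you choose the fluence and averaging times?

You too have one familiar case and two relatives, and settings inherited from the first will presume its rates. Think of your anions as species. Treat triflate as half a bistriflimide and you will overestimate it about fivefold, perhaps ending the week with only an upper limit.

Its yield is about 0.10 of the reference, and with a short chain about 0.07, despite nearly equal CF₃ exposure. Tetrafluoroborate manages 0.9–1.3 with much less fluorine showing. Plan from these measured responses, anion by anion. Start at 42 J/cm², interleave bistriflimide at that fluence to confirm the ratios, and give triflate ten times the averaging if shot noise dominates, or a hundred times if background does.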